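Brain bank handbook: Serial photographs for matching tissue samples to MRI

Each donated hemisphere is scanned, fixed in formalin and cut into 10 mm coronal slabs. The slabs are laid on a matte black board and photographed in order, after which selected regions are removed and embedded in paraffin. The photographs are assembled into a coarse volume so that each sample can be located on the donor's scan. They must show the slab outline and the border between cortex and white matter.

1. Use the ordinary overhead camera. Polarized imaging with the light slightly off Brewster's angle is meant for wax blocks, where buried tissue shows through. These slabs are photographed before embedding, so there is no wax to see through.
2. Blot each slab and light it diffusely from both sides, because wet highlights obscure the natural gray and white contrast.
3. Place a ruler level with the cut face, so that the scale is correct.
4. Keep exposure and slab orientation constant, so that the pictures stack consistently.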